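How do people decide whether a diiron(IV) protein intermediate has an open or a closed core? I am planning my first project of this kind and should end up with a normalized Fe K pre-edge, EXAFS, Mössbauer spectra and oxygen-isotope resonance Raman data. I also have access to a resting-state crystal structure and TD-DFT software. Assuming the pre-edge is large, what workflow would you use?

The choice of candidates matters most. If you compare only an open core and a symmetric closed one, the open core wins on intensity by default. Yet an asymmetric closed core with terminal hydroxide can be equally intense. Its roughly fourfold advantage over the symmetric core rests on one high-spin computational model of soluble methane monooxygenase, ruled out there by other evidence, so don't assume that ratio for your protein.

1. Starting from your crystal structure, build symmetric closed, asymmetric closed and open cores with different bridges and terminal protonation. Include the asymmetric hydroxide form. Closed cores bridged by one oxo and one carboxylate oxygen are also intense when they carry terminal hydroxide or oxo.

2. Run TD-DFT on them all, using a single calibration against known complexes. Give areas a margin of at least 10%. A bad miss counts against only the model that misses. If open and closed models both fit, area cannot separate them.

3. Test Fe–Fe distances against EXAFS. Methane monooxygenase models fall near 2.8–3.0 Å when closed and at 3.2 Å or beyond when open, but recalculate those ranges. A good model can be 0.2 Å off, so give borderline distances little weight.

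4. Simulate each Mössbauer spectrum from the two computed isomer shifts, reliable to roughly 0.1 mm/s, and your experimental quadrupole splitting. Asymmetric closed cores have very different shifts, so one narrow doublet disfavors them. Match its position too. Symmetric closed cores have equivalent irons, and some open ones don't.

5. Look at pre-edge shape and intensity-weighted energy, bearing in mind that energies may barely differ.

6. Check predicted vibrations and isotope shifts against your Raman bands. They can prefer another candidate, and you should report it if they do.

Go with the best combined fit to pre-edge, distance and Mössbauer data. If you find high intensity, a long separation and similar irons, report an open core as supported, though not proven.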